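Skimming a cysteine assay, I could easily mistake its result for free cysteine. But the capping reagent used during extraction also pulls cysteine out of a reversible complex with pyruvate. Both pools end up in one peak, which can hide a fall in the free one.

I could likewise mistake a cell's quickening weight gain in early mitosis for biosynthesis. The excess can come from swelling, perhaps through ion uptake, since the weighing registers solutes too. In both readings the label is narrower than the thing measured.

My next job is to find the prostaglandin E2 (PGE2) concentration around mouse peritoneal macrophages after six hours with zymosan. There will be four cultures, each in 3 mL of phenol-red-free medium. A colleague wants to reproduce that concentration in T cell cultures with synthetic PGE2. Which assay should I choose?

I need one member of a chemical family, and a method that gathers in its neighbours will exaggerate it. An ELISA antibody could be my capping reagent or my balance, with the cells' other cyclooxygenase products supplying the surplus. The T cells would then get too much. Unlike swelling, this surplus can't be removed with the usual inhibitors, since blocking cyclooxygenase removes PGE2 as well.

Macrophage PGE2 can indeed read notably higher by ELISA than by liquid chromatography with tandem mass spectrometry, probably from cross-reaction, although labs disagree. I'll choose mass spectrometry, adding 2–3 ng of deuterated PGE2-d4 to each 1 mL sample before extraction. PGD2 gives the same mass transition, so authentic standards must show separate peaks. I'll check our ELISA on matching aliquots, and pass my colleague the mass spectrometry figure.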